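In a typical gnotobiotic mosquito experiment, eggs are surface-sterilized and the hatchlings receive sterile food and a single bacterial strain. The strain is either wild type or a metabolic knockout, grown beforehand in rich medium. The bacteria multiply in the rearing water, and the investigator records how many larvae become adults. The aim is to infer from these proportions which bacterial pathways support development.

A hasty reading would call a pathway dispensable whenever its knockout yields as many adults as wild type. To see why that can fail, trace where the bacteria eaten by a larva come from.

Write the total biomass available as B = I + G, where I is the inoculum and G is new growth in the rearing water. Only G must be built from the larval diet, so it is G that tests the pathway under rearing conditions. I was built from rich medium and may contain what the mutant cannot otherwise supply. If I covers the shortfall, mutant and wild type give the same outcome, however many larvae are scored.

We therefore want I to be negligible. Starting at 10³ instead of 10⁸ CFU/mL shrinks it a hundred thousandfold. The procedure follows from this.

1. Because wild type must still succeed, pilot it at 10³, 10⁴, 10⁶ and 10⁸ CFU/mL, with axenic controls and any known defective mutant. Keep the lowest reliable dose, taking 10³ as the default.
2. Because I must be known, wash the cells, dilute serially in sterile water, and plate the delivered dose. Use added volume = target density × final volume ÷ stock density.
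3. Because concealed mutants look normal, test every strain at the low dose on identical rations. Restore a large I with a 10⁸ comparison to look for rescue.
4. Because G may simply be small, or colonization poor, count CFU in water over time and in washed larvae, including fourth instars.
5. Score adulthood, stalling, pupal death and timing. Since adulthood is binary and observations are grouped, use a binomial mixed model with random effects for experiment and any shared flask.
6. Treat impairment with normal counts as a metabolic candidate, and complement it. Retest impairment with low counts at intermediate doses.

The argument fails for strains that cannot multiply in the water. The feeding explanation is probable but unproven, and no optimal dose is established, so check both doses locally.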